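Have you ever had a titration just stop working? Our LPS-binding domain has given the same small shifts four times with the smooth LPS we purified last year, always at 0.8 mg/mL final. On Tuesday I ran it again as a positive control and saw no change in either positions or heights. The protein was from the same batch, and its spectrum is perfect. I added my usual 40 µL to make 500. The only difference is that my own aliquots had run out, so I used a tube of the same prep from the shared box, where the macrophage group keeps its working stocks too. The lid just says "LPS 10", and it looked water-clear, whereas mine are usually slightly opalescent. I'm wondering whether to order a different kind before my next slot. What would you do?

I wouldn't order a different LPS, because my bet is that you added far less than usual. Your 40 µL in 500 needs a 10 mg/mL stock to give 0.8 mg/mL. Macrophages are usually stimulated at ng/mL levels, so "LPS 10" could easily be a 10 µg/mL working stock. That would give you 0.8 µg/mL, a thousandfold too little, and explains both the clear liquid and the unchanged spectrum.

1. Ask the macrophage group whose tube it is, what the units are and what it was diluted in. Ask about the concentrated master stock or remaining powder too.
2. If nobody knows, run a few microlitres on a gel with an LPS silver stain, or do a Kdo assay. A 10 mg/mL stock will give a strong signal, and 10 µg/mL little or none. If you saved proton spectra, you can also compare Tuesday's with an earlier run for the LPS sugar and acyl signals.
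3. Make a fresh 10 mg/mL stock of the original prep in your NMR buffer, disperse it as usual, and look for the familiar opalescence.
4. If you still have Tuesday's sample, check its spectrum and add about 43 µL of that stock to the 500 µL, giving 0.8 mg/mL. Getting your shifts back confirms that the tube was the problem, without using more protein.

If the shared tube really was made at 10 mg/mL, the next suspect is that the LPS settled or wasn't mixed after thawing, so you drew from a depleted top layer. Warm it, vortex hard and bath sonicate for ten minutes, then see whether it turns opalescent and retest.

Buy more only if the original prep is gone, and then choose smooth LPS from the same strain or the closest serotype, since a different kind may bind differently and wouldn't be comparable with your four good runs. Keep the new aliquots in your own box, with the units written on every lid.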